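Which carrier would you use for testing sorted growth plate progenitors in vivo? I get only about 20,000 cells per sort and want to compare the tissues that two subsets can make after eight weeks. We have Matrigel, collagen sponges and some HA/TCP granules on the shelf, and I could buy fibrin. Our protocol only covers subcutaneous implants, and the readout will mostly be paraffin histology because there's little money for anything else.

I'd use Matrigel, which keeps so few cells together, supports both cartilage and bone, and sections easily. Resuspend each pellet in 10 to 20 µL on ice, let it set at 37°C, and place it in a tight pocket marked with a nonabsorbable suture, since the grafts will be tiny.

Implant equal cell numbers on opposite flanks, aiming for five or six independent sorts plus cell-free controls. Pilot two mice at four weeks first, because subcutaneous take can be poor. Decalcify in EDTA and stain step sections with H&E and safranin O. Leftover gel may mimic fat even at eight weeks, so score round holes as adipocytes only if they stain for perilipin, which works on paraffin. Look for sinusoids and megakaryocytes to tell marrow from inflammation.

- If plugs disappear, load the suspension into a 2 mm collagen sponge or pool sorts.
- HA/TCP is better for testing bone formation alone, but it biases against cartilage.
- Fibrin resorbs quickly, so I wouldn't buy it.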